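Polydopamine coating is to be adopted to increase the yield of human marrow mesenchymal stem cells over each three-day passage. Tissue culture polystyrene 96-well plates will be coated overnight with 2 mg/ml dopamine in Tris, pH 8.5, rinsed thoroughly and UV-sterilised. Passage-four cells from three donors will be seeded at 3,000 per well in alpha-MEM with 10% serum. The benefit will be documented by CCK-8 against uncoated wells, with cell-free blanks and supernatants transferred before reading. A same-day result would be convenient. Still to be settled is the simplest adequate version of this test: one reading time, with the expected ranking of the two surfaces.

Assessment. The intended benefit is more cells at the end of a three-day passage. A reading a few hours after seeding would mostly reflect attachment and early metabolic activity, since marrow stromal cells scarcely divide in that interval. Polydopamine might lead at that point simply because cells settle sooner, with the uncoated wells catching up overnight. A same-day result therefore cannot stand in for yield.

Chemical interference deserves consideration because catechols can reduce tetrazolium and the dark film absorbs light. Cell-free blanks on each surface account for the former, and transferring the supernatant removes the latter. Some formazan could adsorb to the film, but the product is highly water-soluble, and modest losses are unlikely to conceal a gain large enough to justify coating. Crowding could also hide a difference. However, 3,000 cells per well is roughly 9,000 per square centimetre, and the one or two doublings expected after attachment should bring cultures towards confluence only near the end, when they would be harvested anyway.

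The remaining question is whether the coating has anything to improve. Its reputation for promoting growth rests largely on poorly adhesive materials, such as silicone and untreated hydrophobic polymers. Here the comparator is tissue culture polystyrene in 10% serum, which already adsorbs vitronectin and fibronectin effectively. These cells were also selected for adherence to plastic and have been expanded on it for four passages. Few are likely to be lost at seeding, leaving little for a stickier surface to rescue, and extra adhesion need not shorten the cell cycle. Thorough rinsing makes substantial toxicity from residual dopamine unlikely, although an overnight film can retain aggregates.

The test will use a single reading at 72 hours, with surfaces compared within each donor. The ranking then turns on whether the film leaves the cell cycle alone, since even a modest delay would compound over three days. General principles show only that this cannot be assumed. What happens has had to be measured, and the few findings so far are mixed. After an overnight treatment at this concentration, marrow stromal cells tend to stick more firmly yet multiply more slowly than on ordinary culture plastic. CCK-8 signal can exceed the control for roughly half a day and then drop below it between 24 and 72 hours, because fewer cells accumulate while each remains about as active. The effect needs contact with the coating, so clean rinses and harmless free polydopamine do not exclude it.

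Uncoated plastic is therefore expected to come out ahead, with moderate confidence and by an unknown margin. There is a real risk that coating reduces passage yield, and it should be adopted only if the 72-hour reading shows a benefit in these cells.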